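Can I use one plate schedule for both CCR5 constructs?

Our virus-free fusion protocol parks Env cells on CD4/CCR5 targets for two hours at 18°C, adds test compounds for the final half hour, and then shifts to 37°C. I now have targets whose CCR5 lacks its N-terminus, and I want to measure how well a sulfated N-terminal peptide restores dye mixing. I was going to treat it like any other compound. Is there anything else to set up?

Two things need changing, and the first is that the peptide must go in when the cells meet. Although it binds rapidly, the next step, engagement of truncated CCR5, apparently needs hours with peptide already bound. Your first ninety minutes would contribute nothing to that step, and you could read severalfold too low. Going straight to 37°C has a similar cost, probably because Env decays before assembly is complete.

Second, 18°C suits intact CCR5 but is too cold for the deletion construct to engage well. Find the highest temperature at which it stays unfused with peptide present, likely around 27°C.

Combine the cells with 200 μM peptide and keep them there for two hours, with the intact reference on a separate plate at its own arrest temperature. Move both to 37°C for two hours, leaving the peptide in. Confirm arrest by checking that saturating gp41 inhibitor, added just before the shift, prevents dye mixing.

Score fused cells over fused cells plus unfused targets contacting effectors. Subtract the truncated receptor's no-peptide score, divide by the intact score, and multiply by 100. Evidence for this timing is narrow, so keep some late-addition and direct-37°C wells to check the gain.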